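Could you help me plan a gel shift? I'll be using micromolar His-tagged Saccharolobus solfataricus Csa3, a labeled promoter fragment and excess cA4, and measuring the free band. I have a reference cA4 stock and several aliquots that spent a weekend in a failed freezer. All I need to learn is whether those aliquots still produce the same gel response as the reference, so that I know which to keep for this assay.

The free band in this assay reflects how much probe stays unbound and enters the gel. Micromolar Csa3 precipitates with DNA, and cA4 binds the protein and prevents visible precipitation, which is probably why the band strengthens while the faint complex remains.

That matters when someone uses the band to claim promoter release, which calls for unrelated DNA, separate tracking of insoluble material and affinity in cleared solution. You are asking only whether one tube of cA4 acts like another. That comparison holds whichever pool supplies the probe, so reading the free band is right for your purpose.

Prepare one protein and probe mix. Run a DNA-only lane, a lane with protein but no ligand, and matching dilution series of the reference and each aliquot. Include doses below the plateau, since a large excess could conceal partial loss of activity. Keep incubation and loading identical, run replicates, and divide each free signal by the DNA-only total. Keep the aliquots whose curves match the reference within replicate error, and replace those that need more material to give the same response.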